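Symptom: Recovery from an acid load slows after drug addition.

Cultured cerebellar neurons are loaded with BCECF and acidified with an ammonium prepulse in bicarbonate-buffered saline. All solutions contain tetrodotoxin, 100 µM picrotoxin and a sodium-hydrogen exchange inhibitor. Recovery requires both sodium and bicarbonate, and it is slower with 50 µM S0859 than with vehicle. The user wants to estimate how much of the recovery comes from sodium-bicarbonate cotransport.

A hasty estimate would compare slopes taken at different pH values and so misstate the inhibition, because both transport rate and buffering depend on pH. Compare the traces at the same intracellular pH.

S0859 raises a separate concern when a readout depends on GABA-A receptors. At 50 µM it can abolish their responses within minutes while sparing glutamatergic currents, so a change need not reflect transport. Here, picrotoxin blocks those receptors in every solution, including the control. The drug has no GABA-A current left to remove, and there is no need for agonist tests or a matched antagonist series.

Proceed with the ordinary analysis.

1. Calibrate the fluorescence ratio to pH.
2. Measure the recovery slope over a common pH window.
3. Calculate flux as J = β × dpH/dt, where β is total buffering capacity at that pH.
4. Calculate the inhibited fraction as 1 − J_drug/J_vehicle, using independent cultures as replicates.

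Report this as the S0859-sensitive share of recovery. Given its sodium and bicarbonate dependence, it is reasonable to read it as cotransport.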